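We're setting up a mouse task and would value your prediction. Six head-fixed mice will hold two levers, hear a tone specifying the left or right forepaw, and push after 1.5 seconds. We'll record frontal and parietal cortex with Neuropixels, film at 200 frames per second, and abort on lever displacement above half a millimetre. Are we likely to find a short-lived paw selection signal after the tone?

Your abort rule asks how far something moved, whereas your analysis asks whether two kinds of trial differ. An event can be far too small for the first test and regular enough to satisfy the second.

A mouse could adjust its digits on the instructed side without displacing the lever much. In monkeys, similarly slight movements probably underlie some fleeting post-cue tuning. That evidence is limited, and extending it to your task is a suspicion, although mouse cortex is well known to reflect fidgeting. You may therefore see your signal, perhaps in only some mice, and overestimate how much of it is selection.

Use the film to find out. Track each forepaw relative to its position before the tone. For each mouse, take accepted trials only and predict the instructed paw from tone and delay motion with cross-validated linear discriminant analysis, comparing against shuffled labels. Inspect both paws, since only one may move. A signal independent of visible movement should also appear in mice whose motion decodes at chance, so look for it there before calling it selection.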